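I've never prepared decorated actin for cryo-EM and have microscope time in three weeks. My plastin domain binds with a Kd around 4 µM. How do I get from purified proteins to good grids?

I'd start with 2 µM F-actin and 30 to 40 µM plastin domain, which should give about 90% occupancy. The key is keeping free domain high right up to blotting, since any dilution or wash lets it come off.

Use the first week for biochemistry, the second for freezing and screening, and the third for a repeat.

- Polymerize fresh actin at 20 µM for an hour at room temperature in 10 mM HEPES or imidazole pH 7.0, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP and 1 mM DTT.
- Exchange the domain into that buffer without glycerol, concentrate to about 100 µM if it tolerates it, and spin out aggregates. Confirm saturation by cosedimentation.
- Check filament density and bundling by negative stain. Washes can strip decoration, so bare filaments here aren't conclusive.
- Incubate the mixture for 15 to 30 minutes, then apply 3 µl to freshly glow-discharged R1.2/1.3 holey carbon grids. At 95 to 100% humidity and about 10 °C, blot for 3 to 6 seconds and plunge into liquid ethane.
- Freeze 8 to 12 grids, varying blot time and actin from 1 to 5 µM.

Make some by decorating on the grid too, especially if your construct bundles. Apply 3 µl of about 1 µM actin for 30 to 60 seconds, add 3 µl of 40 µM domain, remove 3 µl, and repeat the addition and removal before blotting.

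You want thin ice with several separate filaments per hole, looking thicker and more serrated than an actin-only control. If they're bare, raise the domain concentration or lower KCl to 25 mM. If the background is crowded, drop to 20 µM. Pipette gently with cut tips to keep filaments long.

Book a short screening session now, ideally with someone experienced at plunging. 2D classes from a few hundred micrographs will reveal decoration much more reliably than your eye.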